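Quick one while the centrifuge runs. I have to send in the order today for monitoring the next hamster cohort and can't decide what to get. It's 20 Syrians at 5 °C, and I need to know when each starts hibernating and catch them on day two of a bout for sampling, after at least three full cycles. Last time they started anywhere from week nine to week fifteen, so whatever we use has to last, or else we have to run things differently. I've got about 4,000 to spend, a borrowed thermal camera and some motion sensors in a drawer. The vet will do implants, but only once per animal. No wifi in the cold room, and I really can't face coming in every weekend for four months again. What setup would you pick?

I'd put a passive infrared motion sensor over each cage, wire them to a logger outside the cold room, and skip implants. Torpor shows up clearly as a day or more of stillness, and mains power means it won't matter when they start. Implanted loggers can't be read until you recover them, and live telemetry for 20 is likely to exceed your budget.

You could also shorten the run to roughly two months, since food shortage triggers hibernation. After three full weeks of cold and short days, with animals at 115 to 135 g, clear hoards and feed 10 g, 5 g the next day, then 3 g daily. Most should start about ten days later, though pilot the timing and food type. Skip this if underfeeding would confound your samples. Failed arousals can kill, so it needs specific approval, daily breathing checks and limits on weight loss and bout length.

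Either way, order 24 matching sensors unless you can verify today that yours are suitable, two Raspberry Pis or similar (one as a spare), input boards, cable, a room temperature probe and a small UPS. Run the cable through a service port and use Ethernet or a mobile data router outside. That should come to around 1,000 to 1,500. If nobody can do the wiring and scripting, spend more on a ready-made multichannel activity logger with remote access.

Record counts every minute and have it email a daily plot. Flag 24 hours of stillness as probable torpor, date the bout from the last sustained movement, and count a cycle when sustained activity returns. Shield each sensor from neighbouring cages, cover any LEDs, and set alerts for room temperature and missing data. Test everything in the cold for a week, since a dead sensor looks just like a torpid hamster.

After three full cycles, sample 24 to 48 hours into the next bout. Confirm first with the thermal camera, lid off because it can't see through plastic, looking for an animal near room temperature with occasional breaths. Take a core temperature at collection. Check unusually long stillness in person too.

Bouts recur every few days, so if day two falls on a weekend, just wait for the next one. Ask the facility staff to cover weekend welfare checks and any rations, and you can stay home. If you need continuous core temperatures for the paper, use the one surgery for loggers before cooling, set to record hourly so the memory lasts.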